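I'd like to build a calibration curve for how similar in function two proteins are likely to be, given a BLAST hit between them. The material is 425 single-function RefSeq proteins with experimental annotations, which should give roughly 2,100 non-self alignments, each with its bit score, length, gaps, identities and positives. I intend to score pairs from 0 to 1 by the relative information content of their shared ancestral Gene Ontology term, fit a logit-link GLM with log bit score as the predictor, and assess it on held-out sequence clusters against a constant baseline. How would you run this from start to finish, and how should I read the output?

Let's picture a curve that beats the baseline on held-out clusters and still predicts poorly in use. Could we have lost too much by keeping only bit score? It already combines matches, substitutions and gaps over the alignment's length, so the other statistics are largely redundant. They would need to separate functions among hits with equal scores. Identity may help a little, which one expanded model can test, but omitting it should cost some precision at most, without invalidating the average curve.

What validation can't see is a flaw shared by training and test labels. Two proteins annotated only as “protein binding” could score as identical without doing the same job. That would have to affect a sizeable share of pairs to bend the curve, and a term frequency table will reveal it. Our experimental annotations already avoid the larger danger of functions copied from BLAST hits, so I would expect the design to hold.

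We can go ahead by freezing the GO release, checking the molecular function terms, and calculating information content as minus log frequency in a broad annotation set, counting descendants. We score each pair as twice the information content of its most informative common ancestor divided by the sum for its two terms. We run all-against-all BLAST with fixed settings, drop self hits and keep one best alignment per unordered pair. Then we cluster connected proteins and assign whole clusters to folds, so no protein appears on both sides. We fit a quasibinomial logit model on log bit score, compare held-out squared error with the training-mean baseline, plot observed against predicted similarity, and bootstrap clusters for intervals. We should get a rising curve that beats the baseline, with wide scatter among weaker hits. A prediction of 0.8 means an average similarity of 0.8, rather than an 80% chance of identical function, and applies to comparable single-function proteins within our score range.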